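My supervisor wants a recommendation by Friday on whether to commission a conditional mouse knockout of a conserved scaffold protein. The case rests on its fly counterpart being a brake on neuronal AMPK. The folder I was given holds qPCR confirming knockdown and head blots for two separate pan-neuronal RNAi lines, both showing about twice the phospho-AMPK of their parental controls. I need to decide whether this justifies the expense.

None of these controls expresses a hairpin. That worries me, because driving one in fly neurons can double or triple head phospho-AMPK even without a target. Both lines could share that response, and neither parental controls nor qPCR would expose it.

I will recommend waiting while we cross the same driver to matched GFP and luciferase hairpins, then rear and blot them beside the knockdowns. Evidence for the artifact is limited, so we must measure it ourselves. I will test knockdown divided by non-targeting signal, with a confidence interval. Only a clear excess, confirmed without RNAi, would support the mouse.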